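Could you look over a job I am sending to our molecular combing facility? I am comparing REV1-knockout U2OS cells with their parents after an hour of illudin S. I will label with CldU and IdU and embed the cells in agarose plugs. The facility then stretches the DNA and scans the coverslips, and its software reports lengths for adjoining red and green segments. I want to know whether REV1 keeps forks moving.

Ask the facility to measure every track of each color, because your schedule should give up adjoining segments. Illudin S needs activation, and its effect on forks keeps growing after removal. Labeling promptly could hide a REV1 requirement, however evenly the DNA is stretched.

Pulse CldU for half an hour, wash, treat, and wash again. **Hold the cells in fresh medium for roughly three hours** before a half-hour IdU pulse. Compare the IdU median with the CldU median, including vehicle samples held equally long. This timing is not established for U2OS, so first test waits of zero, one and three hours using polymerase κ depletion.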